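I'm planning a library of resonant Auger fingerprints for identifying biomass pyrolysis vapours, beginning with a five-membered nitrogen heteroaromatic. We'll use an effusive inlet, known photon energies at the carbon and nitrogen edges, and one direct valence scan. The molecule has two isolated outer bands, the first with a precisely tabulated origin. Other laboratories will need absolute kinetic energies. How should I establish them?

You will be transferring a known energy to a feature recorded under different excitation, so you need a feature that you can still recognise afterwards. Vibrational patterns often fail that test. Nuclear motion during a resonance changes which levels are populated, and can bury a line without changing its energy.

Your tabulated origin is the tempting choice, but in this kind of ring it can become unidentifiable at the carbon edge. Pick an excited level by mistake and the library's kinetic energies will be too high, perhaps by a few tenths of an eV, so that other laboratories could miss a true match.

Choose your reference for the stability of its envelope, however sharp the alternatives look. Use the origin to calibrate the direct scan. Then, at every photon energy, superimpose each isolated participator (one-hole) band on its direct version at the same resolution, letting height and offset vary. Take the band that changes least and keeps a measurable peak. The second band is a good candidate, but the evidence for it is narrow, so repeat the comparison for each edge and each library compound.

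Read that peak's binding energy from your direct scan, and subtract it from the photon energy. Shift each resonant spectrum's whole axis until the peak sits at the resulting kinetic energy.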